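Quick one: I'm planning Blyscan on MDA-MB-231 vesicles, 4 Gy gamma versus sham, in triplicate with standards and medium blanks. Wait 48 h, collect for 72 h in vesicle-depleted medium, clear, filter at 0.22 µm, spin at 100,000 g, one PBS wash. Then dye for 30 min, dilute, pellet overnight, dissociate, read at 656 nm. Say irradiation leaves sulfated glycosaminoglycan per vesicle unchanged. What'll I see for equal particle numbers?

Blyscan uses a cationic dye, dimethylmethylene blue, which precipitates with sulfated glycosaminoglycan chains. After dissociation, absorbance at 656 nm tracks how much dye came down. Irradiation may change how many cells survive and how many vesicles they release, but loading equal particle numbers takes that out of the comparison.

The thing I'd pause over is DNA, since it's also a polyanion and irradiated cells can put more of it into their vesicles. To shift your result, the extra DNA would have to bind an appreciable amount of dye compared with the glycosaminoglycan. A readable Blyscan signal needs roughly a few tenths of a microgram to a few micrograms of glycosaminoglycan, whereas DNA in a washed small-vesicle sample is typically, as a rough estimate, in the nanograms to tens of nanograms. The acidic reagent also favours sulfate groups over DNA phosphates, and any DNA enclosed in intact vesicles is less accessible. Your clearing and 0.22 µm filtration remove most apoptotic bodies and large debris, which would be the richest sources. Even a severalfold rise in the remaining DNA should therefore add little, probably less than the scatter among your triplicates.

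The medium blanks account for background from the collection medium, and both groups go through the same wash and overnight pelleting, so losses at those steps should be similar.

You should see essentially the same blank-corrected absorbance for 4 Gy and sham vesicles. Read within the standard curve, they'll give the same sulfated glycosaminoglycan per particle, with an irradiated-to-sham ratio close to 1.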